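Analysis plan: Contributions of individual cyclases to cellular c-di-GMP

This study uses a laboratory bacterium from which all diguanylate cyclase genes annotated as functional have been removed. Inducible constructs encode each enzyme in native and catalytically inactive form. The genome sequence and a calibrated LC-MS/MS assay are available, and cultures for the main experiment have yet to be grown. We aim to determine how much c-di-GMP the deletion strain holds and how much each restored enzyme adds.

The primary reference will be the deletion strain carrying empty vector. Inactive constructs will not substitute for it, because their expression can make c-di-GMP undetectable in a background that otherwise holds about as much as wild type. Evidence for this is narrow and inconsistent across laboratories, so we will test for it directly.

Every batch will contain wild type with empty vector (W) and the deletion strain with empty vector (E), active enzyme (A) or inactive enzyme (I). Induction, selection and growth phase at harvest will be matched. We will estimate four contrasts with confidence intervals:

- E − W measures what the deletions changed.
- A − E, the primary outcome, measures the net effect of expression.
- I − E measures the inactive protein's own effect.
- A − I tests dependence on catalysis and overstates the rise whenever I is below E.

Any phenotypes will receive the same contrasts, since an inactive protein may reproduce its active counterpart's effects.

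Nondetects will be reported as below the detection limit, L. If only I is undetectable, its fold reduction will be given as at least E/L. If E is undetectable, we will report no detectable accumulation under the tested conditions and state L. If E is missing, the baseline will remain undetermined.

A measurable E will trigger a search for remaining sources. We will inspect cyclase pseudogenes for complete catalytic domains downstream of stops or frameshifts, and for nearby start codons, because restart or readthrough could yield working enzyme. Candidates will be tagged at both ends, expressed through to the intact ortholog's stop codon, and compared with empty vector and a construct without the catalytic domain. To establish a native contribution, we will delete positives from the deletion background and compare each strain with its immediate parent. Some c-di-GMP may persist even then.

Finally, a riboswitch reporter will provide independent confirmation across time points and growth conditions.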